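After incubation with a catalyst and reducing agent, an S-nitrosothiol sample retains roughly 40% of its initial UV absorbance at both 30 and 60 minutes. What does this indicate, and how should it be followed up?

The plateau most likely means that the reaction has finished or stalled, but it doesn't establish that 40% of the nitrosothiol remains. Either something else absorbs at that wavelength, the reducing agent has run out, or the catalyst has become inactive.

I would check background absorbance first. The nitrosothiol band near 335 nm is weak, about 900 M⁻¹ cm⁻¹ for GSNO, so a catalyst complex or slight haze can account for much of the reading. With thiol and roughly 10 µM selenite or more, for example, GSNO can disappear within minutes before secondary products, possibly colloidal selenium, raise the absorbance to a plateau. Scan from 250 to 650 nm alongside a blank of catalyst and reductant incubated for the same time. Surviving nitrosothiol gives a distinct band, whereas particles give a sloping baseline extending beyond 600 nm. If you see that slope, spin or filter the sample and reread it, since subtracting a reading at 500 nm won't remove it.

If the band is still there, split the sample into four. Add fresh reductant to one portion, fresh catalyst to another, both to the third and the same volume of buffer to the last, then follow them for 15 minutes. A restart with reductant indicates depletion, which is common because thiols and ascorbate oxidize in air, especially with copper. Use a freshly prepared five- to tenfold excess next time. A restart with catalyst points to precipitation or inhibition, such as oxidized glutathione binding copper, so raise the catalyst dose or lower the substrate concentration. If only the combination works, both were limiting. Check the pH too, since acidic stocks can overwhelm a weak buffer.

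If nothing restarts it, or the spectrum is ambiguous, measure the remaining nitrosothiol by the Saville assay, which takes the difference between Griess readings with and without mercuric chloride. This needs mercury waste disposal, and standards containing your reductant, which can suppress the color.

For the repeat, read every minute or so at first and compare initial rates, since all the change occurred before your first time point. If absorbance falls and then rises, the drop to the minimum gives a lower bound on decomposition. Keep samples dark and include a control without catalyst.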